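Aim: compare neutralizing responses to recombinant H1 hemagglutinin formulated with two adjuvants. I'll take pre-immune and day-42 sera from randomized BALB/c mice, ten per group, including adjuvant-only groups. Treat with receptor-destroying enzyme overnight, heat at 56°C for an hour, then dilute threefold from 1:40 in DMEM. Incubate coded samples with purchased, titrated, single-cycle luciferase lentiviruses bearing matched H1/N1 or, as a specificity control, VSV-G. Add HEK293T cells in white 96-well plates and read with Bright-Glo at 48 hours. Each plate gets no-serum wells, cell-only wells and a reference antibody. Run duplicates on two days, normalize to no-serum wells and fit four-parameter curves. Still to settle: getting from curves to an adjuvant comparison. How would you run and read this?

Before trusting a curve, let's trace what the particles and cells meet in each well. The serum has been treated with a sialidase, and any surviving enzyme could strip the receptors H1 needs, mimicking neutralization. VSV-G would not reveal this because it enters independently of sialic acid. However, an hour at 56°C should inactivate the enzyme while sparing IgG, and identically treated pre-immune and adjuvant-only sera would expose any carryover.

The particle also needs cleaved hemagglutinin to fuse. Purchased, titrated stock should already be competent, which the no-serum wells will confirm, and a single-cycle virus needs no further activation. Some particles will decay while waiting for cells, but the no-serum wells share that wait. Antibodies to N1 are an unlikely complication because we immunized with hemagglutinin alone. Over the next 48 hours, any serum effects on cell health or luciferase expression should appear with VSV-G too.

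To read the plates, we subtract cell-only background, scale to the no-serum wells, and take the reciprocal dilution where each fitted curve crosses 50% of that signal. This is safer than the fitted midpoint, which can wander when a curve lacks a plateau. Sera that never reach half inhibition are reported as below 40, and those still above it at the last dilution as beyond the range. The reference antibody tells us whether plates and days agree. We combine duplicates and days into one geometric mean titer per mouse, leaving ten values per group.

We should run the assay as planned and compare day-42 log titers between the two vaccine groups, reporting the ratio of geometric means with a Welch 95% confidence interval, or using censored regression if titers fall outside the range. Provided the negative sera and VSV-G curves stay flat, I am fairly confident that the risk of artifact is low and that a difference reflects neutralization of this matched strain at day 42.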